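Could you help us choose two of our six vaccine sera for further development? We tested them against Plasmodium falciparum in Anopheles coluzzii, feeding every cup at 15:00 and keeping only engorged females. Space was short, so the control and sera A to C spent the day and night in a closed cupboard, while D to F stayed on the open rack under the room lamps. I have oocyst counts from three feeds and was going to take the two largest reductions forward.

Hold off on ranking all six, because D to F have an unfair advantage. Mosquitoes kept dark around the meal are infected more often and carry more oocysts. Comparing rack cups with cupboard controls can therefore make an inactive serum look protective. A shared feeding hour and full abdomens do not prevent this.

You can compare A to C with the existing control. For D to F, serum and location cannot be separated statistically from that control comparison, so run a new one.

1. Feed all six sera and the control from one culture, using one mosquito cohort.
2. Keep every cup dark for three hours beforehand, under foil while feeding, and in an opaque container for about 18 hours afterwards. Check temperature and humidity inside, then resume the 12:12 cycle.
3. Repeat over several feeds, looking for controls with at least 50% prevalence and five oocysts per midgut.
4. Model prevalence as binomial and counts as negative binomial, with feed and cup random.

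Then choose using 100 × (1 − treated/control) for both outcomes, with confidence intervals.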